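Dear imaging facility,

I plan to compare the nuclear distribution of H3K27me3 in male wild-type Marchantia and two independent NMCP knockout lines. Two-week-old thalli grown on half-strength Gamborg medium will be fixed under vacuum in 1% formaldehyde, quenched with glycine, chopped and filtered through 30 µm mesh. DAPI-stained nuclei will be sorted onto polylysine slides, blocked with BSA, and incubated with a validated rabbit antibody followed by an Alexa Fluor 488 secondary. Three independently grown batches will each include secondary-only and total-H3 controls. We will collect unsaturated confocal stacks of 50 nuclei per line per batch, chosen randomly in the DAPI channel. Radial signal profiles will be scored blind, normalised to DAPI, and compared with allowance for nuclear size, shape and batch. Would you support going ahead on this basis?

What matters here is whether a nucleus under the objective still has the arrangement it had in the thallus. Its first experience is formaldehyde, drawn by vacuum through the air chambers, which crosslinks chromatin while the cell is intact. Glycine then quenches the fixative. By the time the nucleus meets the blade, mesh and sorter, it has little capacity to move chromatin or alter histone methylation, so waiting between steps should not provoke a biological rearrangement.

Mechanical damage deserves more thought. A nucleus without NMCP lacks a lamina component and might flatten more when it lands on polylysine, changing its apparent radial profile. However, it has already been stiffened by fixation, and we are collecting full stacks and allowing for size and shape. Selective loss of fragile mutant nuclei is also conceivable, but fixing before chopping reduces that risk too.

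Next, the antibody has to get inside. If it stalled near the surface or struggled with compact chromatin, we could see a false peripheral rim. The total-H3 control should expose such an access problem, while DAPI normalisation helps separate redistribution of the mark from redistribution of DNA generally. Isolation removes most fluorescence from chloroplasts and cell walls, and the secondary-only slides will reveal what remains. Choosing nuclei in the DAPI channel keeps attractive staining patterns from influencing selection.

Finally, we should ask whether we are comparing equivalent nuclei. The thallus is haploid, and using males avoids mixing different sex chromosomes with their distinct chromatin. Chopping pools several cell types, so our result will describe the thallus as a whole, which suits the question. Two independent knockouts make a peculiarity of one line an unlikely explanation for any shared shift.

I would support going ahead as planned. I am fairly confident that the risk of handling creating a false genotype difference is low, because the arrangement is fixed before the disruptive steps and the existing controls address the most plausible distortions afterwards.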